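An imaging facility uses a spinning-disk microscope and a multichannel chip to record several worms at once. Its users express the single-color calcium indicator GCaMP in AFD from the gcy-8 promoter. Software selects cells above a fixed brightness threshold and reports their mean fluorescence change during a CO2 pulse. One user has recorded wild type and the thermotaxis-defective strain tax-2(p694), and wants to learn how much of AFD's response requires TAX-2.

**Question 1. Can these two strains settle the matter?**

They cannot, whichever microscope is used. The p694 allele deletes promoter DNA and can disturb behavior without acting as a null in AFD. It enhances the late CO2 rise, whereas the null tax-2(ot25) lacks that rise. Used alone, it would make the rise seem independent of TAX-2. The user should cross the same GCaMP transgene into ot25, verify both alleles by sequencing, and image all three genotypes.

**Question 2. What must change in the acquisition?**

The null lowers gcy-8 activity, so both hand-picking and the software threshold may reject the very animals needed. The user should keep and genotype faint worms, check cell selection manually, and measure resting brightness. Nulls need longer exposures, and every chip should include wild-type controls at the same settings. A reasonable target is 10–20 animals per genotype across several days, given mock switches and three-minute pulses of 3% CO2 in 21% O2.

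**Question 3. How should the traces be scored and interpreted?**

A whole-pulse mean lets the early dip cancel the late rise and misses the removal spike. Each phase needs its own (Ff − F0)/F0, calculated from background-subtracted fluorescence.

- For the dip, F0 covers 30–10 s before onset, and Ff covers 10–30 s afterward.
- For the rise, F0 covers the 30 s preceding onset, and Ff covers the pulse's last 30 s.
- For the spike, F0 covers 16–8 s before removal, and Ff covers 8–16 s afterward.

These windows should be adjusted using wild-type traces from this chip. A phase counts as absent only if a normal-sized change would exceed the noise in the faint cells.

Neither allele removes the entire response, and what persists in the null points to another pathway. Shared defects deserve the most confidence. The reason the alleles differ is still unknown, and restoring TAX-2 specifically in AFD would help investigate it.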